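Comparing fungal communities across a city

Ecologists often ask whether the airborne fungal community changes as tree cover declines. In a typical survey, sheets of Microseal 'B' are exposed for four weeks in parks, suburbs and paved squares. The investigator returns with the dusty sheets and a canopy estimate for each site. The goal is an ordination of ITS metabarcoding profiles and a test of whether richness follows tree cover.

An ordination can describe only the DNA that survives extraction, so the decisive step is to bead-beat the sheets themselves. If they are steeped in ethanol or acetone and thrown away, the evaporated liquid may supply no amplifiable template. Any reads then obtained may largely represent reagent contaminants.

Take several 3 × 1 cm pieces per sheet, because spores can settle unevenly. Curl each loosely, edge to edge, into its own PowerSoil Pro bead tube and add 800 µL of lysis buffer. Homogenise at 4.5 m/s for three periods of 45 seconds with 15-second breaks. Do this twice, icing after each run, then follow the kit to an elution of about 36 µL. Microseal 'B' holds together under this treatment, which is essential, and yields are comparable to those from free spores.

Support for that equivalence covers few species, so check it with a known spore mixture extracted with and without film. Confirm by qPCR that field extracts exceed clean-film and reagent blanks. Only then sequence, ordinate and relate richness to canopy.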